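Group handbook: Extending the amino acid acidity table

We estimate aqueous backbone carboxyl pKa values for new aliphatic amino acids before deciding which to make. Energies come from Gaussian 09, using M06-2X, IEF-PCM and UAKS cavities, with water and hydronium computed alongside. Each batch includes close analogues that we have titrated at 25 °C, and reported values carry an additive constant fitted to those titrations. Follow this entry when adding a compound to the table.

IEF-PCM with UAKS cavities tends to give high pKa values, which matters when they are reported without calibration. In that case, D-PCM with compensation for charge escaping the cavity is preferable. Our table includes a fitted constant, which absorbs a shared bias. After such a fit IEF-PCM can do as well or better, so keep the usual procedure.

1. Find the lowest conformer of each protonation state and optimize it with IEF-PCM/6-31+G*. Compute thermal corrections at that level. Working in solution matters because zwitterions may not survive gas-phase optimization.

2. Run M06-2X/6-311++G** single points in IEF-PCM water with UAKS radii, a scale factor of 1.2 and the solvent-excluded surface. Use identical settings for standards and new compounds, because a cavity change can move predictions by many units.

3. Calculate water and hydronium the same way in every batch, so that raw values remain comparable.

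4. Form ΔG for HA + H2O → A⁻ + H3O⁺ in kcal/mol, at 298 K with every species at 1 M. Convert it with raw pKa = ΔG/1.364 − 1.74, where the last term accounts for the concentration of water.

5. Average the measured minus raw values over the standards, and add that constant to each new prediction. Use only backbone carboxyl standards, since other groups may have different offsets.

6. Leave out each standard in turn, refit the constant and predict the omitted value. Report the root-mean-square error of those predictions, because an offset corrects bias but leaves scatter.

7. Recheck the conformer and protonation site of any outlier, since no constant can repair a wrong input. If a new compound is unlike the standards, titrate a closer analogue before trusting its entry.

8. Record the raw value, constant and corrected value together, so that the table can be updated as titrations accumulate.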